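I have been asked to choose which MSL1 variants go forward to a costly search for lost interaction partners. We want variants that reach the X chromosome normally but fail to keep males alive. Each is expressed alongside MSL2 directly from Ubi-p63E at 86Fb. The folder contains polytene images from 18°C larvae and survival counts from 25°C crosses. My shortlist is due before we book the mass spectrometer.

Data like these arise because people grow larvae cool for good spreads and keep other crosses warm for speed. My two columns may therefore describe different protein doses. From GAL4/UAS I would have guessed less protein in the cold, but co-expressed Ubi-driven MSL1 and MSL2 can be more abundant at 18°C. A poor binder might look normal when plentiful, and simply filtering the table would put it on my shortlist.

So my priority is to stain the candidates and the intact control at 25°C, with matched copy numbers. Only variants that still reach the X there, while failing to rescue, qualify.

The evidence for the increase comes from females of one genotype, and its size is unsettled. I will blot both proteins in our own material at both temperatures, alongside wild-type males and twofold dilutions. For each independent rearing, I will divide the loading-corrected 18°C signal by the 25°C signal. Ratios consistently near one would make dosage an unlikely explanation and give me more confidence in the old images.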